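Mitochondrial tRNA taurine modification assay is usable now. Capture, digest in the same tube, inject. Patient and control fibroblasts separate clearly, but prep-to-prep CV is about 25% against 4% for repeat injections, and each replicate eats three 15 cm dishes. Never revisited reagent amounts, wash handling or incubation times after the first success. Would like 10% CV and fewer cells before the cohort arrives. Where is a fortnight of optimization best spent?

My best bet is bead amount and the final wash. With injections at 4%, nearly all the variance is in the prep. Excess beads hold variable amounts of wash, mix poorly in a small digest and may adsorb enzyme, so using fewer could improve both precision and signal, and with it the number of dishes you need.

1. On days 1 to 3, I'll locate the scatter. I'll make one large RNA pool from a fast-growing line and run six preps, expressing taurine-modified uridine both as raw area and relative to a stable nucleoside from the same tRNA. Tight ratios with scattered areas implicate recovery or volume. Scatter in both suggests digestion or contaminating RNA. If both are tight, culture and extraction get the time instead.

2. On days 4 to 6, I'll titrate probe and beads. I'll try the current probe amount, a half and a quarter in triplicate, with beads rated to bind about 1.25 times the probe, alongside the present recipe. I'll take the lowest that still depletes the target and gives near-maximal peak area, since depletion alone misses losses on the beads, and fix it for the cohort.

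3. On days 7 and 8, I'll standardize the washes. That means fixed times and temperature, a final ammonium acetate rinse with transfer to a fresh tube, then a quick spin and a second aspiration with a fine tip. Digest master mix containing internal standard goes on before the beads dry.

4. On days 9 and 10, I'll find the digestion plateau. I'll compare current and triple enzyme at half, normal and double the time, with shaking. If on-bead digestion stays erratic, I'll elute in water at 75 °C for three minutes and digest the eluate.

5. On days 11 to 14, I'll reduce input and validate. I'll test fibroblast RNA equivalent to three dishes, one dish and half a dish, then run six independent preps across two days at the lowest workable input. The patient line sets that limit, since its modified peak needs a signal-to-noise ratio of at least 10.

The fibroblasts need expanding now, with enough extra to freeze pooled RNA as a control for every cohort batch.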